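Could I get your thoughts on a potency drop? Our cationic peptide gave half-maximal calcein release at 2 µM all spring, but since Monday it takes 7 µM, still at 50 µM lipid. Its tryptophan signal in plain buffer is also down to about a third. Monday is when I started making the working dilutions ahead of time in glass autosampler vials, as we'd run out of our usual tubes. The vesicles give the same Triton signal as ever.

Your peptide is very probably sticking to the glass vials. Glass is negatively charged and readily takes cationic peptides out of dilute solution, especially when they stand. The numbers agree: a third of the tryptophan signal and 3.5 times the dose are about what you'd expect if the peptide is fully active but only a third reaches the assay.

To confirm it and get running again:

1. Make the same working dilution from your stock in a glass vial and in a polypropylene tube, preferably low-binding, and leave both for your usual standing time.

2. Make a third dilution in polypropylene just before reading, then compare all three tryptophan signals at the same settings. If only the glass sample is low, you have your answer.

3. Run a calcein curve with the fresh dilution. Half-maximal release should return to about 2 µM.

4. From now on, prepare dilutions in low-binding polypropylene shortly before use. Until your tubes arrive, borrow some or add small volumes of concentrated stock straight to the assay, since proportional losses are smaller at high concentration.

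If the fresh and standing polypropylene samples differ too, standing time is contributing through adsorption or aggregation. Keep the intermediates more concentrated and in the stock solvent, and dilute into buffer at the last moment.

If all three are low, check the stock. Spin an aliquot and measure the supernatant at 280 nm, using about 5,500 per molar per centimetre for each tryptophan and 1,490 for each tyrosine. Switch to a fresh aliquot or newly dissolved powder if it has dropped.

Discard the dilutions held in glass and repeat the runs since Monday. I wouldn't rescue them with a correction factor, because the fraction lost varies with concentration and time.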